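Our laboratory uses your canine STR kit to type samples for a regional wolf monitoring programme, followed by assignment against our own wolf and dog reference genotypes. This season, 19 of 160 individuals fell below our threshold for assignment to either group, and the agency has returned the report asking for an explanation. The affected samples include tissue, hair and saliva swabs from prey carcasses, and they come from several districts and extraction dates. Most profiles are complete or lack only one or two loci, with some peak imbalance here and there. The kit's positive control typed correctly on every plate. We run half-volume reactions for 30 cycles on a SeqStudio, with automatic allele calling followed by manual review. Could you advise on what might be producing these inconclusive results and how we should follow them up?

With mostly complete profiles across sample types and batches, the likeliest explanation is limited assignment power or real mixed ancestry, although typing errors need excluding first. Wolves and dogs share many STR alleles, so a small panel can make pure animals look intermediate.

1. Review the 19 electropherograms. Extra alleles suggest mixtures, especially in carcass swabs, and these profiles should be excluded.

2. Retype at full volume, with hair and swabs in triplicate. Changed calls suggest dropout, which a good positive control won't reveal. Reassign using consensus genotypes.

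3. For reproducible profiles, test your threshold with leave-one-out assignment and simulated pure animals and backcrosses. If pure animals fail about as often as your samples, assignment error alone could explain the results. If known wolves also fail, broaden the references, including neighbouring populations to cover immigrants.

4. Send unresolved samples for an ancestry-informative SNP panel, which better separates backcrosses from pure wolves.

Start with the tissues, where dropout is least likely. Meanwhile, report all 19 as unassigned, explaining that this alone doesn't establish hybridisation.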